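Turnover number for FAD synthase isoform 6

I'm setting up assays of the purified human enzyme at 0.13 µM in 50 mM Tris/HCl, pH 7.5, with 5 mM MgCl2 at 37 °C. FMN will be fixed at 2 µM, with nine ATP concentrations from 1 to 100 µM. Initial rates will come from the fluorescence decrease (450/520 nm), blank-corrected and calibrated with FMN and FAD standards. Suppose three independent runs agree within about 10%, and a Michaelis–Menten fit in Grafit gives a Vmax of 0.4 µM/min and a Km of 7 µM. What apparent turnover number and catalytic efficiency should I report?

The turnover number is Vmax divided by enzyme concentration: 0.4 µM/min divided by 0.13 µM gives 3.1 per minute, or 0.051 per second. Dividing by the Km of 7 µM gives 0.44 per µM per minute. Two things could affect how far these figures can be trusted.

The first is the fitting method. A double-reciprocal plot magnifies errors in the slowest rates and can yield different constants from a direct fit. Here, however, the hyperbola is fitted directly, and the ATP range runs from one seventh of Km to about fourteen times Km. The highest concentration reaches about 93% of Vmax, so little extrapolation is needed. With runs agreeing within 10%, reasonable changes in weighting should move the constants by roughly the experimental scatter, too little to alter the conclusion.

The second is substrate depletion. At Vmax, a fifth of the 2 µM FMN would be consumed in a minute, so slopes should come from about the first 30 seconds, which continuous fluorescence recording readily allows. At 1 µM ATP, the predicted rate is 0.05 µM/min, consuming only about 2.5% of the ATP in that time. The enzyme concentration is also far below the ATP Km, so binding removes little free ATP. Neither effect should materially distort properly taken initial rates.

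The values to report are an apparent kcat of about 3.1 min⁻¹ (0.05 s⁻¹) and an apparent kcat/Km for ATP of about 0.44 µM⁻¹ min⁻¹ (7 × 10³ M⁻¹ s⁻¹), with uncertainties taken from the three runs. They should be stated as measured at 2 µM FMN, 5 mM MgCl2, pH 7.5 and 37 °C, assuming one active site per enzyme molecule. The term apparent appropriately covers the use of a single fixed FMN concentration.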